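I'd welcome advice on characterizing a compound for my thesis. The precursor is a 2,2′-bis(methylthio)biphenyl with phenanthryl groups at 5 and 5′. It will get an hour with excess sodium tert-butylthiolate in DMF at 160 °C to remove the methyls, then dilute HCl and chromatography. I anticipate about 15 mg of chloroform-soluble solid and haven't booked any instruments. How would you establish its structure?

Start from the fact that your molecule passes through a severe treatment before anyone looks at it. Whatever else can react may do so then, and a new species tends to inherit the name of the one expected. Biologists who heat membrane proteins in strong detergent can create an aggregate, for example, and then mistake its gel band for a natural, sugar-bearing form.

Your thiolate step has its own impostor. It can eject one of the two sulfurs, giving the ring-closed dibenzothiophene as the major product. The scope is unexplored, but your substrate is just the kind in which to expect it. Dithiol, disulfide and dibenzothiophene all have equivalent halves and the same aromatic splitting, so your thesis could gain a sulfur that the compound lacks.

Book high-resolution mass spectrometry with soft ionization, and draw nothing until you have the sulfur count. Subtract 62.019 from the precursor's mass for the dibenzothiophene. Oxidation state matters only if you find a loss of 28.031, for dithiol, or 30.047, for disulfide. Reserve some solid for sulfur analysis in case fragmentation confuses matters. Meanwhile, find the protons ortho to the central biaryl bond in CDCl₃, recognizable by couplings of about 2 Hz or less. A strong downfield move from their position in the precursor is your first indication that they sit in a dibenzothiophene's bay, but confirm the assignment by two-dimensional NMR, because your phenanthryl groups have their own bay protons around δ 8.6–9.0.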